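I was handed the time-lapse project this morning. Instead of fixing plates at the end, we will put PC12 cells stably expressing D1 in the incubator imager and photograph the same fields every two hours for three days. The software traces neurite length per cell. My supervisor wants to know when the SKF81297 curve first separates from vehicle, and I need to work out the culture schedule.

My vehicle curve will probably climb too. Even stable D1 lines sprout, apparently on their own dopamine, and subtracting the first frame cannot remove growth that continues during filming.

I'll therefore expand and seed with D1 blocked by 10 µM haloperidol, then wash it off carefully the next day. Both arms go into the imager in 10 µM reserpine to deplete dopamine, and stay in it. At each time point I'll subtract vehicle from agonist. I don't know how quickly depletion takes hold here, so I'll pilot a reserpine pretreatment.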